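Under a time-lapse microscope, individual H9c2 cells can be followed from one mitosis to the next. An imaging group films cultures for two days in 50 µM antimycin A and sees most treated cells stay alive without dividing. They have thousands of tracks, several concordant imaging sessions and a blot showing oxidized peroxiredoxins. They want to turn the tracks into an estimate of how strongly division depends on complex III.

Antimycin is a mixture obtained by fermentation, so every filmed cell experiences both complex III inhibition and whatever else that lot does.

Define growth as D = log2(final cell count/initial cell count). As a simple model, write the deficit for lot i as

D(vehicle) − D(i) = C + L(i) + error,

where C is the effect of full inhibition and L(i) is the lot's additional effect.

More tracks and sessions shrink the error but leave L(i) intact. Saturating the target fixes C without limiting L(i). Peroxiredoxin hyperoxidation can look the same whether L(i) is large or negligible. One lot therefore reveals only the sum.

It follows that the lot must vary. Film about three lots from two or more suppliers beside vehicle in each session, confirm sustained respiratory blockade in parallel wells, and calculate separate deficits. A deficit near zero under full blockade shows that inhibition alone does not produce arrest. Similar large deficits favor C, especially if myxothiazol reproduces them. Averaging discordant lots would mix L back into the answer.

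What causes L, and how often it matters, remains unknown, so compare the lots you actually have.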